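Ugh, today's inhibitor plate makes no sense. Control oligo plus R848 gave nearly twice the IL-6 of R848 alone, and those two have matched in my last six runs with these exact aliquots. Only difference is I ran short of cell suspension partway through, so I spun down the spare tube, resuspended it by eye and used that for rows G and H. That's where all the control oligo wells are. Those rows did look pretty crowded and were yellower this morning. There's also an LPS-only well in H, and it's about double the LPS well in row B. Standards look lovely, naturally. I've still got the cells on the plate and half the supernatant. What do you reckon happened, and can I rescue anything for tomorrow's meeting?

Rows G and H almost certainly got more cells, probably about twice as many. They were crowded and yellower, and the LPS response doubled too, without any control oligo. With six previous matching runs, I wouldn't suspect your aliquots.

Here's what I'd do today:

1. Photograph the wells, then save the remaining supernatant in a fresh plate before disturbing the cells.

2. Count cells from the two LPS wells and a few R848 wells with and without control oligo. Use equal volumes and detach any adherent cells consistently. Flow with counting beads is ideal, but a haemocytometer will show a twofold difference. An ATP assay is a fallback, though activation affects it and it consumes the cells.

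3. Analyse rows A to F on their own. If your inhibitors and R848-only wells are all there, that comparison still stands. What you've lost is this plate's matched control for nonspecific oligo effects.

4. Show G and H separately, with raw IL-6 and, if you like, IL-6 per cell. Treat that adjustment as a rough check, since output needn't scale linearly with density. I wouldn't correct everything using one LPS well, or calculate inhibition against those control wells, which would flatter your inhibitors.

Don't bother repeating the ELISA unless the high wells were above the curve, since the same supernatants will give you the same difference.

For tomorrow, show inhibition relative to R848 alone, with the six earlier control comparisons alongside, labelled as historical. You could say, "The control oligo rows were seeded from a separate, uncounted suspension and appear overseeded, so specificity needs confirming in a repeat."

For that repeat, make one counted suspension with about 20% extra, remix it as you plate, and spread the controls across rows. If today's counts come out equal, still set G and H aside, because the spare cells were handled differently and their LPS response shows they aren't comparable.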